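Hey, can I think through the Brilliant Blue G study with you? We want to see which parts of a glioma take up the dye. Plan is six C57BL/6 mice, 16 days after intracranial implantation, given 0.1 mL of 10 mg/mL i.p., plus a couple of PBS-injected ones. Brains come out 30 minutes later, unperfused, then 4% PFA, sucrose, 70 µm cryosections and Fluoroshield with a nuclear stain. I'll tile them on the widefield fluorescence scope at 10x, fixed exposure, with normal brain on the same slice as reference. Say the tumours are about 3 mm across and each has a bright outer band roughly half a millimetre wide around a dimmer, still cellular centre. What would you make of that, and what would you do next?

Let's imagine we report a dye-rich rim and turn out to be wrong, even though the PBS brains were dark. Those brains cover autofluorescence, but they cannot show whether real dye signal was put in the wrong place.

Working backwards, we first meet the microscope. Widefield collects out-of-focus light through all 70 µm, but at 10x that spreads signal over roughly tens of micrometres. Our band is 500 µm wide around a core about 2 mm across. Blur would soften its edges and hide cellular detail, but it could not create that ring. Tile shading would repeat with the grid instead of following each tumour's outline.

Before imaging comes processing. Could dye have moved or washed out during fixation and sucrose? Some could, but the dye binds protein strongly, and washout should preferentially drain exposed edges. To invent our pattern, it would have to empty the centre of every tumour while sparing its margin, which is unlikely.

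Before that, we left blood in the brain. Dye in vessels will contribute, especially if the rim is more vascular. Blood occupies only a few percent of the tissue, though, so if it dominated we would expect bright vessel profiles instead of a broadly filled band. We can check that in the existing images.

I would take the pattern as real: at 30 minutes, the outer tumour holds more dye than the centre. The likeliest explanation is better perfusion and leaky vessels at the margin, with poorer delivery to a pressurised core. The retained nuclei argue against simple tissue loss, but the ring does not establish selective binding by rim cells. Next we plot background-subtracted intensity against distance from the tumour edge for each mouse and compare it with nuclear density and CD31. A perfused cohort with a vascular leakage tracer and a later time point would test delivery. Confocal is needed only to assign dye to particular cells.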